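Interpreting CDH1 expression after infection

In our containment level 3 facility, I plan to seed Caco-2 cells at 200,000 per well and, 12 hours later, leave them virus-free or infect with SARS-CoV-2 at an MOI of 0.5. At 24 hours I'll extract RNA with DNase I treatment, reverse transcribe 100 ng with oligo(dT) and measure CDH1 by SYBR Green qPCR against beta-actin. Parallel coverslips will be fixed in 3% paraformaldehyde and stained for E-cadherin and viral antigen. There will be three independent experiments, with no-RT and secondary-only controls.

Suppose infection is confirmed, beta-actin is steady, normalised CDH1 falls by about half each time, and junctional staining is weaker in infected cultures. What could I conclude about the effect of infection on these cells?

A decrease is only interpretable if there is enough baseline signal to lose. Some cancer lines express very little E-cadherin, but Caco-2 cells are strongly epithelial, with abundant CDH1 transcript and prominent junctional staining. A halving shifts the quantification cycle by about one, which should remain far from the detection limit. Reproducibly observing that fall, with clean no-RT controls, would itself argue against a floor effect.

Cell loss or general host shutoff could also mimic a particular effect on CDH1. However, equal RNA input and steady beta-actin make wholesale loss of host mRNA an unlikely explanation for a twofold change. Junctional staining does depend on cell contact in such young cultures, but substantial thinning would be visible on the coverslips, and comparing areas of similar density addresses it.

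The supported conclusion is that SARS-CoV-2 infection lowers CDH1 mRNA by about half relative to beta-actin in Caco-2 cultures at 24 hours, accompanied by reduced E-cadherin staining at junctions. The qPCR value averages infected and uninfected cells, so comparing antigen-positive cells with their antigen-negative neighbours would help show whether the effect is confined to infected cells. The findings are consistent with weakened adherens junctions. They do not distinguish reduced transcription from faster mRNA decay, or protein loss from redistribution, and claims of barrier failure or epithelial-to-mesenchymal transition would need further measurements.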